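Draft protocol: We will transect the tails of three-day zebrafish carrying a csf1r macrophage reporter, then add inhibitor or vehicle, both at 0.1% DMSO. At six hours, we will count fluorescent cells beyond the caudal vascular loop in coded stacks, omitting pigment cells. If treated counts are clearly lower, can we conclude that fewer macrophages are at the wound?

Comments: Solvent toxicity would not explain a difference, since both groups receive equal DMSO.

Identity rests on one marker, which misleads whenever other counted cells share it. In human liver, for instance, discarding CD14-bearing cells as monocytes also discards some T cells. At these wounds, mpeg1:mCherry (gl23) labels some neutrophils and inflates macrophage counts unless mpx:GFP is added to identify them.

Your reporter, however, is csf1r, which does not overlap with that neutrophil label here, and you already omit the pigment cells it marks. A lower count would support your conclusion, so proceed as drafted.

1. Image the full thickness of each tail.
2. Count labelled non-pigment cells within your stated boundary.
3. Compare macrophages per larva between the groups.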